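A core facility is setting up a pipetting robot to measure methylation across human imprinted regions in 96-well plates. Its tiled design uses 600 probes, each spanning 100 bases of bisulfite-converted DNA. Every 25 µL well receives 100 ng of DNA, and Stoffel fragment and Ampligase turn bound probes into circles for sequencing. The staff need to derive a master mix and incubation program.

Each captured molecule consumes one gap's worth of nucleotides. Maximum demand is therefore 30,000 genome copies × 600 targets × 100 bases, or 3 fmol. Even 5 nM supplies 125 fmol.

Useful output is correct circles divided by all products, including empties and chimeras. Km predicts speed rather than this ratio, which extra dNTP can lower. So program 16 hours at 50 °C with 5–50 nM dNTPs.

Experience varies between labs, so sequence a titration including 500 nM. Select by insert fraction, then target coverage, expecting perhaps half the unbalanced tiles to work.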